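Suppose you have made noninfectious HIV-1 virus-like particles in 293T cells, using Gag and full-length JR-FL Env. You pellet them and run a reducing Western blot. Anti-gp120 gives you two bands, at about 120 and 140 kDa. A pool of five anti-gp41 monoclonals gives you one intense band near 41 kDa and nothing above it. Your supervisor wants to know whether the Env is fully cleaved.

You may want to say yes and call both bands gp120. But pooled antibodies can stain free gp41 beautifully while missing uncleaved gp160, which can run near 140 kDa. So regard that upper band as probable precursor. Probe a parallel blot with 2F5, an antibody to the membrane-proximal external region, at 2 µg/ml, including known gp160 and Env-free particles. Even faint specific staining of the upper band alone supports precursor. Then back it up with complete PNGase F digestion: gp120 glycoforms converge near 60 kDa, whereas precursor leaves another product near 90.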